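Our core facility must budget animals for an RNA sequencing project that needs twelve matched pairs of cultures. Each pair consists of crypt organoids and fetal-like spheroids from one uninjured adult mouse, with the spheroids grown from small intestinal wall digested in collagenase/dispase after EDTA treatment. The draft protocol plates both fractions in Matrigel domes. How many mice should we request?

A pair arises only when both cultures establish. If crypts grow reliably and a fraction p of digests succeeds, you need about 12/p mice. Direct embedding puts p near one third, implying roughly 36 animals, but that loss is largely avoidable. Seed the digest in liquid medium onto set Matrigel, allow an hour of attachment at 37°C, remove the liquid, and then cover with gel. This should bring p close to one, so budget twelve plus a few spares. That expectation has single-laboratory support, so pilot a few animals before finalizing the request.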